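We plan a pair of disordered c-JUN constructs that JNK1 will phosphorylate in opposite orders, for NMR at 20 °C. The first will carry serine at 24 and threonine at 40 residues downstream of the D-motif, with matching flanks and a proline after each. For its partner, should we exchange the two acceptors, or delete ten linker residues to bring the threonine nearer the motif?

Your options separate what a target is from how far it sits from an anchor. On a flexible leash, targets already within reach may gain little from a shorter approach. The deletion puts your sites at 14 and 30, so expect little acceleration of the threonine, and two constructs with the same order.

Exchange the acceptors. Across roughly 13 to 43 residues downstream, JNK1 responds mainly to its preference for serine and to the flanking sequence. The large positional penalty is for being upstream.

Clean reversal with matched flanks is still an inference, and findings vary among labs, so check both constructs. Assign peaks using single alanine mutants, fit each site to 1 − exp(−kt), and compare the rate ratios without assuming that they will be equal. If the order won't flip, suspect remaining flank bias and exchange the acceptors together with longer stretches of their surroundings.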